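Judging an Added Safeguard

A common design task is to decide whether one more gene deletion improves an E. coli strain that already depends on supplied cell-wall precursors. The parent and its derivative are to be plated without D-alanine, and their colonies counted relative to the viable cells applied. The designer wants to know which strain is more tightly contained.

An advantage on LB may not carry over. In one alr dadX background, deleting metC sharply reduces escape on LB, yet shows no clear benefit on brain-heart infusion agar with sucrose and magnesium, where some strains yield roughly tenfold more colonies.

Plate washed cultures of both strains on both agars. Divide selective by fully supplemented counts within each medium, correcting for dilution, and confirm escapees by selective restreaking. Credit each strain with its higher confirmed frequency. Because deleting metC still makes clearance from germ-free mice more consistent, choose between strains after testing persistence in the intended setting.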